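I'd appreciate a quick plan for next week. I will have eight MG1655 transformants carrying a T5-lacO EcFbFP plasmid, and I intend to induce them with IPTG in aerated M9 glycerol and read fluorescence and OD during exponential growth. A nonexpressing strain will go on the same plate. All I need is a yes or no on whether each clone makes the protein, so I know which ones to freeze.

Your EcFbFP construct is suitable as it stands. This combination of reporter, promoter and medium causes trouble when someone reads the time course as promoter activity, because fluorescence/OD declines during exponential growth while a YFP version holds nearly steady. You are asking only whether expression occurred, and EcFbFP answers that whichever way the curve slopes. There is no need to reclone with iLOV or build a second reporter.

Put each clone and the nonexpressing strain into replicate wells with the same medium and IPTG concentration, and keep the plate well shaken. Once the cultures reach about OD 0.4 to 0.8, read fluorescence with excitation at 450 nm and emission at 495 nm. Divide by OD, then subtract the corresponding value for the nonexpressing strain at a similar density, since cells have some fluorescence of their own.

Score a clone as positive when its replicates sit clearly above the scatter of the control wells, and freeze the positives.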